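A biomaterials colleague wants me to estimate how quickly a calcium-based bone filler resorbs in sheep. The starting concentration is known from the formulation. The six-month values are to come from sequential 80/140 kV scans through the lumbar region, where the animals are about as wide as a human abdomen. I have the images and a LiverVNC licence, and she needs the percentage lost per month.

Default processing could fake resorption here. Its iodine size correction overshoots for calcium, leaving some unsubtracted, so intact filler might appear a fifth gone. Switching to split-filter acquisition could instead give floor or ceiling values.

I will measure the low-versus-high-energy HU slope of calcium standards at sheep size and one smaller size. Added bulk can raise it sequentially and lower it under split filtration, but that pattern is thinly documented, so I need our own trend. Then I will turn the correction off, enter the sheep-sized slope and recalibrate before calculating losses.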